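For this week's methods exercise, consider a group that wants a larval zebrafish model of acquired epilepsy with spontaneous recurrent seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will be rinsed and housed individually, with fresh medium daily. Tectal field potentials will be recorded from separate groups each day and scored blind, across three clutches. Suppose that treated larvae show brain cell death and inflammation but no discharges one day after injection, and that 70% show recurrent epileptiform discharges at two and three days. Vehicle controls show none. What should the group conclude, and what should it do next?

Injury, a quiet interval and then recurrent discharges look like the rodent sequence of epileptogenesis. Calling the discharges spontaneous, however, requires that nothing is still provoking them.

Could the puncture or individual housing be responsible? Vehicle larvae share both and show nothing. Electrode damage is also shared, and recording separate groups prevents it from accumulating. Blind scoring across three clutches makes wishful reading or one odd family unlikely. So kainate very probably causes the discharges.

But where does the kainate go? A rodent excretes most of it long before chronic seizures begin. Here a charged, poorly metabolized molecule has been placed inside an animal that, from what I know of its development, has only a simple early kidney and immature gills. The low permeability that hinders uptake from the bath should also hinder escape. Rinsing and fresh medium remove only what has already come out. The dose averages roughly 23 micromolar across the body, so even partial retention could leave enough to excite neurons.

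The quiet first day argues somewhat against this, since total drug should be higher then. Yet kainate could redistribute slowly into the brain, or initially silence it through depolarization block and injury. Receptors and circuits are also maturing quickly, so an exposure that produces no discharges at four days of age might do so at five. Cell death and inflammation fit either account. Continuing drug action therefore survives as a serious possibility, though it is not established.

The group should conclude that the injection produces delayed epileptiform activity, and hold off on calling it acquired epilepsy. Next it should measure kainate by liquid chromatography and mass spectrometry in pooled, rinsed heads, just after injection and on each recording day, with sensitivity below neuroactive concentrations. A glutamate antagonist would not settle the matter, because it could suppress true epileptic seizures too. If kainate has gone before the discharges begin, the epilepsy interpretation becomes strong. If active amounts remain, these seizures cannot yet be called spontaneous.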